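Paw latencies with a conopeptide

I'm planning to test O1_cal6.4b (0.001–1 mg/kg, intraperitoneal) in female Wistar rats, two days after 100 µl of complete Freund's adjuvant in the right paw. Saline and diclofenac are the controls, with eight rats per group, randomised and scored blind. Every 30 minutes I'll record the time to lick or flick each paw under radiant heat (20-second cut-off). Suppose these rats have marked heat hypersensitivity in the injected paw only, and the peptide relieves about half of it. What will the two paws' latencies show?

Radiant-heat testing was developed for rats with one inflamed hind paw, which closely matches your animals. It relies on comparable heating of the skin and an intact withdrawal response. Adjuvant makes the paw warmer and swollen, and guarding can alter its contact with the floor. Those effects are shared with your saline group, though, and should be small beside marked hypersensitivity if you test with the paw resting flat.

Some conopeptides impair movement, which could lengthen latencies without relieving pain. Impairment large enough to mimic half reversal should also delay the left paw, which you already measure, and nothing here indicates that it will occur.

You should therefore see a partial rise on the right with little change on the left. As rough illustrations, saline rats might respond at 4 seconds on the right and 10 on the left, while an effective peptide dose would give about 7 and 10 at its peak. The gap halves, then reopens as the effect fades, and your 20-second cut-off hides none of it. Diclofenac should also lengthen mainly the right paw's latency. That pattern would support partial relief of inflammatory heat hypersensitivity.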